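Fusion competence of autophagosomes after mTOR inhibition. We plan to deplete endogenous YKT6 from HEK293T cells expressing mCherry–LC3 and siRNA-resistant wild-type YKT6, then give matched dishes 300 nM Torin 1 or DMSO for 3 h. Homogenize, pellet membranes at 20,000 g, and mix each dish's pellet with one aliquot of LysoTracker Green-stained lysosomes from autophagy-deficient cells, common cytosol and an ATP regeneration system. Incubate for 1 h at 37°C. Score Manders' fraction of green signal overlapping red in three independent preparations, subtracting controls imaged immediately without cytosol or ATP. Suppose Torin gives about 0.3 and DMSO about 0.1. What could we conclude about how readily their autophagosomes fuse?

The score measures how much of the lysosomal signal coincides with mCherry–LC3. With the lysosome input fixed, it depends on both the number of autophagosomes supplied and how readily each one fuses.

Would matched dishes supply similar numbers? That is unlikely here. Torin 1 strongly induces autophagosome formation, and 3 h at 300 nM can plausibly raise their abundance severalfold. Each dish's whole pellet goes into the reaction, so that increase is carried into the assay. While most lysosomes remain unoccupied, roughly three times as many autophagosomes could give roughly three times the overlap with no change in their fusion competence. The effect has the right direction and is potentially large enough to explain all of the difference between 0.1 and 0.3.

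Subtracting the immediately imaged controls removes initial and chance overlap, but the fusion that accumulates over the following hour still scales with input. Three preparations would reproduce the same imbalance. Matching total protein would not fix it either, because autophagosomes are a small part of a 20,000 g pellet.

To separate the two explanations, count mCherry–LC3 vesicles in each resuspended pellet, using protease-protected LC3-II as a cross-check, and adjust the reactions to equal input. Run a dilution series of both preparations to find the range where overlap is proportional to input. Also score the fraction of red vesicles that become green, with lysosomes in excess. If Torin still gives more ATP-dependent overlap at equal input, that would support greater competence, although colocalization includes docking as well as completed fusion.

As planned, the result would show that membranes from Torin-treated cells produce about three times as much overlap per dish. It would not tell us whether their individual autophagosomes fuse more readily.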